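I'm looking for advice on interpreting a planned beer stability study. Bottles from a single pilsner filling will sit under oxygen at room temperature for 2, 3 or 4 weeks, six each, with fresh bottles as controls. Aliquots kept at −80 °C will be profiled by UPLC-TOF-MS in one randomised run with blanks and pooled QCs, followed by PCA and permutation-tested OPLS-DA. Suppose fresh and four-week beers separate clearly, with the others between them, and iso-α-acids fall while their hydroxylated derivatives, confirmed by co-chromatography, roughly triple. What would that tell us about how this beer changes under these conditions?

Let's first ask whether analytical or batch variation could draw this pattern. We have one filling and one randomised run, with pooled QCs to reveal drift. An artefact would need to track storage time across six bottles per group while lowering the parent compounds and tripling their derivatives. Ordinary drift is far smaller and has no reason to follow that order. Seeing the progression in PCA would also show that it doesn't depend on OPLS-DA fitting.

Could changing ion suppression mimic the chemistry? We would need a roughly threefold response change in essentially the same beer matrix, which is unlikely. Co-chromatography supports the identities, and oxidation of iso-α-acid side chains readily explains both directions of change.

We could therefore conclude that this pilsner changes progressively over four weeks under oxygen at room temperature, with oxidative degradation of its hop bitter acids as part of that change. The hydroxylated derivatives would be useful ageing markers under these conditions. Their tripling is relative, so it doesn't tell us what fraction of the lost iso-α-acids they account for, and effects on flavour or shelf life in normal packaging would need separate measurements. For the question posed, the interpretation holds.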